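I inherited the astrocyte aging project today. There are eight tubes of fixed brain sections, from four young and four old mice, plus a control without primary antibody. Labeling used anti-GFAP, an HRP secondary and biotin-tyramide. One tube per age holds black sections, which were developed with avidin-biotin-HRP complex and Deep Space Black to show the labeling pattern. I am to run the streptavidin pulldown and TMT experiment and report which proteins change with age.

Most people would begin by shelving the black sections, assuming that avidin has occupied the biotin and precipitate has trapped the protein. That would leave me three mice per age. Standard error goes as 1/√n, so mine would grow about 15%, and the 95% confidence interval for the age difference about 30%. Tissue stained this way remains usable after hot SDS lysis, so I will keep all eight.

I will sonicate each sample in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate and give it a full hour at 99 °C. Avidin probably unfolds there, while the biotin stays covalently attached. Then I will clarify, match protein inputs, reduce, alkylate, dilute to 2% SDS, capture, wash and digest on the beads. Every sample gets a randomized channel, with staining noted.

Small effects on individual proteins remain possible, so I need my own check. On a principal component plot and a clustered heatmap, each black sample should join its age group. A consistent offset beyond the unstained scatter would justify a staining covariate or exclusion.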